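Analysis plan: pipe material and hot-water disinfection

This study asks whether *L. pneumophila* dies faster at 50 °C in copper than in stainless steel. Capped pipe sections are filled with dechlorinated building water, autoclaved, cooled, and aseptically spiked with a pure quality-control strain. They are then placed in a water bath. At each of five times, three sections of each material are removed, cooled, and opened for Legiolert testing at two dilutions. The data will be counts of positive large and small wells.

Well counts will be converted directly to MPN with the manufacturer's table. Identifying the growth by PCR is necessary when a mixed community is present, as in working plumbing, where another species can mimic *L. pneumophila* and dominate one outlet's trays. These sections are sterilized after filling, receive a single strain, and stay closed until sampled. Positive wells can therefore be attributed to that strain without further testing.

For each section, we will use the least diluted tray that is within range and multiply by its dilution factor. If both trays are saturated, the result will be recorded as a lower bound. If neither has a positive well, it will be recorded as below the detection limit. Both kinds of result will enter the analysis as censored values.

We will regress log10 concentration on time, material, and their interaction, with the section as the experimental unit. The interaction estimates the difference in inactivation rate and will be reported with its 95% confidence interval. Residuals will be inspected for curvature before a single rate is quoted.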